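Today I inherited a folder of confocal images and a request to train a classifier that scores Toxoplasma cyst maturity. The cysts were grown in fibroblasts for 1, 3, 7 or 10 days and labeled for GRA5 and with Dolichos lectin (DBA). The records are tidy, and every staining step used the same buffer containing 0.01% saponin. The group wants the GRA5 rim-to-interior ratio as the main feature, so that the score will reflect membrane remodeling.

Before training anything, I need to know what that ratio measures. Mature cysts lose peripheral GRA5 to saponin much more readily than young ones, even at this concentration. My classifier could predict age well by learning extraction, and we would call it remodeling. Held-out images would share the flaw.

I will request three fixed coverslips per age. One gets 0.01% saponin for only 10 minutes, followed by detergent-free blocking, staining and washing. That one supplies my GRA5 rim feature. Its walls won't show with DBA at days 1 to 3, so the other two stay in detergent from blocking onward: 0.01% saponin for day-3 walls, and 0.2% Triton X-100 for day-1 walls and as an extraction control.

Detection must rely on transmitted light plus a bradyzoite marker, or I will silently discard young pulsed cysts. Then I will compare the fraction with GRA5 rims across treatments at each age. If rims disappear only under continuous detergent, I will drop the ratio. I also can't treat dark pulsed interiors as empty, since antibodies may never have reached them.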